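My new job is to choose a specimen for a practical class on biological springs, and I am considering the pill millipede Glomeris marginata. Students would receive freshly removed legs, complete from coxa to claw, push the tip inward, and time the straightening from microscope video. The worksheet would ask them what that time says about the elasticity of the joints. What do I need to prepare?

The coxa is still on these legs, so they may be holding hemolymph. In a Spirostreptus millipede, taking off that basal segment stretches a recoil of under a second to several seconds, and single joints cut free do not extend. Fluid retained by the narrow coxa is the likely reason. My students could therefore be timing a hydraulic movement while I tell them it is a spring. Looking at the width of the Glomeris coxa would not settle this, because joints need testing alone whatever its shape.

I will build that test into my rehearsal. With the material kept in 1× PBS, I will film one whole leg, remove its coxa, and film again. Next I will halve the segments on either side of a joint that has no extensor, hold the piece with both cut ends clear, and give it the same bend. An open piece cannot sustain pressure, so a brisk return would demonstrate elasticity.

If it returns briskly, Glomeris stays and the students make that cut themselves. If it does not, I will teach springs with Lithobius forficatus, whose isolated joints recoil fast.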